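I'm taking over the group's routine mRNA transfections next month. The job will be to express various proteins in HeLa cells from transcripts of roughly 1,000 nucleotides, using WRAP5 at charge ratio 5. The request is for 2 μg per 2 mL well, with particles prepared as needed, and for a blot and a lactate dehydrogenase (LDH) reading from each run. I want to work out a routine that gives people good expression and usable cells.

The combination I need to watch is the high dose with same-day mixing. I should expect it to put LDH release around the 20% toxicity mark or beyond, and a strong band wouldn't tell me that the membranes were intact. Lowering the charge ratio is no dependable escape, since release can reach 40% across ratios 2–5.

The simplest change is to give 1 μg. That is nontoxic when fresh, though I may give up some expression.

My other route takes planning. Ratio 5 particles that have sat mixed at 4 °C for 30 or 90 days barely cause any release at 2 μg, and they still express. I can't assume that they give more protein than the half dose.

So when someone needs extra, I'll mix a month ahead and keep back some of both stocks. One plate and one blot will then carry aged 2 μg and both fresh doses. If fresh 2 μg is nontoxic there, I won't bother aging. Otherwise, I'll want two aged batches that are nontoxic and beat fresh 1 μg before I switch. My standing routine will be fresh 1 μg.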